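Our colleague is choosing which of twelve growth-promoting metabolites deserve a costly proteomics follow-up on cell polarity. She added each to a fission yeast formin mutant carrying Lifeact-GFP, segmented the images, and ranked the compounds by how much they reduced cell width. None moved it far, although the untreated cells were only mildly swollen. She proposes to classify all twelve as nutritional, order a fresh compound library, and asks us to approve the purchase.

Hold the order, because this ranking may have discarded real hits. The mild swelling could mean Lifeact has already partly corrected the mutant. Evidence for such masking is thin, so check directly. Measure calcofluor-stained mutant and wild type, with and without reporter and each metabolite. Calculate untreated minus treated width per replicate, and put a confidence interval on the untagged-minus-tagged difference. If baseline or response shifts, rank using untagged cells. Before calling a compound nutritional, delete an enzyme that degrades it. A higher dose requirement supports that label, whereas stronger rescue suggests the intact molecule acts.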